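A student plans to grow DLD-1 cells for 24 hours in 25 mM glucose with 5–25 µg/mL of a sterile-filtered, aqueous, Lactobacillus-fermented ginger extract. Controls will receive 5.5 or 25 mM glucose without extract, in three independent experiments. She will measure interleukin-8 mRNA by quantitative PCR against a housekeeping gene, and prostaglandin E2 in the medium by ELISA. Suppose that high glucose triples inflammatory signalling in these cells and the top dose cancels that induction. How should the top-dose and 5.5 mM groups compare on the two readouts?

If the top dose cancels the induction, it should return both readouts to about the 5.5 mM level. With that control set to 1, high glucose alone would give roughly 3, to the extent that each readout tracks the signalling, and high glucose with 25 µg/mL extract would give roughly 1.

Cell loss or stalled growth could upset this comparison, particularly by lowering prostaglandin E2, which is measured in the medium and depends on cell number. However, 25 µg/mL is a low dose of a crude aqueous ginger extract. Even if gingerols and shogaols made up a few percent of it, they would reach only a few micromolar, roughly tenfold below the levels usually needed to harm such cells in a day. Filtration removes live bacteria, and so little fermentation acid will not shift the pH of buffered medium. Interleukin-8 mRNA is also normalised to a housekeeping gene, which corrects for cell number.

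The straightforward expectation therefore holds. The top-dose and 5.5 mM groups should be about equal in both interleukin-8 mRNA and prostaglandin E2.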